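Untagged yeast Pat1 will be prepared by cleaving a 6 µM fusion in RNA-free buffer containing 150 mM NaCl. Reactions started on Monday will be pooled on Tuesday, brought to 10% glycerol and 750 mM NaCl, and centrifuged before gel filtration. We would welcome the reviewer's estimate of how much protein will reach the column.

My concern is the interval before pooling, when the material is left free to change. Whatever can react or rearrange keeps doing so, at the expense of the original form. Mouse blood left on ice, for example, can lose most of its plasma arginine within hours, probably to an enzyme still working in the tube.

Here, freed Pat1 will condense, and the condensates will become harder to dissolve overnight, probably as their contacts reorganise. I expect little to reach the column, and the shortfall could be blamed on poor expression.

The proposed rescue also fails on a separate, empirical point: Pat1 condensates withstand salt and glycerol. They form below 1 µM, so modest dilution is no substitute. Arginine dissolves them, with less needed after an hour than after a day. Please screen 0 to 750 mM pH-adjusted arginine on condensates under an hour old, choose the lowest concentration that leaves nearly all the protein in the supernatant, and include it throughout gel filtration.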